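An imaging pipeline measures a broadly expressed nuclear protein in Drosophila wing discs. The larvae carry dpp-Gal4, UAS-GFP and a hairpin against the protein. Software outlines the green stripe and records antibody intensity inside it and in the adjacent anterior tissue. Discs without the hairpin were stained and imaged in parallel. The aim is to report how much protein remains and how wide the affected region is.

Compare every region, green or not, with the same region in control discs, locating it by landmarks independent of Gal4.

This follows from how the signal arises. At position x, control intensity is C(x) = B + kP(x), where B is background, k is staining gain and P is normal protein abundance. Knockdown intensity is K(x) = B + kP(x)f(x). With matched staining, the fraction remaining is therefore

f(x) = [K(x) − B] / [C(x) − B].

Dividing the stripe by its neighbor instead gives f(stripe)/f(neighbor), even when their starting abundances match. That is the desired answer only if f(neighbor) = 1.

Absence of GFP cannot establish this condition. Visibility and silencing have different thresholds, and depletion can outlast earlier Gal4 activity. A depleted neighbor makes knockdown look milder, while the green outline makes it look narrower.

In the ovary, c587 can likewise deplete GFP-negative cap cells along with escort and early follicle cells, even when flies stay at 18°C until adulthood. That pattern cannot predict another driver's reach, so map f(x) at your experimental temperature and confirm it with an independent hairpin.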